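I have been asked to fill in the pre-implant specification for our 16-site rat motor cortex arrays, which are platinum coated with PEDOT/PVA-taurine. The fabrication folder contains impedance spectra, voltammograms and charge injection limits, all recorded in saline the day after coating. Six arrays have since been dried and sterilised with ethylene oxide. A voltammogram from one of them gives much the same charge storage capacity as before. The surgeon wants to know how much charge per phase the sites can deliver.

I could copy the limits from the folder, but they describe a coating that had never been dried or gassed. That processing is likely to have lowered them. The unchanged voltammogram cannot reassure me, because a slow sweep can reach charge that a brief pulse cannot.

So I need fresh pulse measurements. I will soak aerated test arrays in buffered saline for 24 hours and apply charge-balanced biphasic pulses at the original phase width. Polarisation is the voltage ending the cathodic phase minus the immediate access voltage. I will raise the current until that reaches −0.6 V against Ag/AgCl. Current times phase width gives the charge per phase, and dividing by geometric area gives the injection limit.

Those values go in the specification. I will also average the sites in each array and calculate its after-to-before ratio, since the evidence for the drop is thin and there is no correction factor to borrow. Finally, I must tell the surgeon that these are saline figures, and that polarisation needs rechecking in the brain at the intended pulse width.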